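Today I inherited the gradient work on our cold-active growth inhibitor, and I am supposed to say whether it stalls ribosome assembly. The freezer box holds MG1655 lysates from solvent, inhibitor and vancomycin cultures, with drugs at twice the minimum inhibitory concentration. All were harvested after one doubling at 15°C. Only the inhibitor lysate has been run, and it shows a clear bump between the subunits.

I can't count on a clean vancomycin trace. With this much time in the cold, even that wall-targeting drug can give a 40S peak, just where precursors belong. The evidence is slim and lysis is only a suggested explanation, so I'll run both controls. Our bump could be damage too.

I need fresh cultures, labeled with [14C]-uridine at dosing and watched for lysis. Does the particle show up within minutes? Does it carry immature rRNA and assembly factors? Does its label reach mature ribosomes after washout and an unlabeled chase? Until I know, I'll record it as unidentified.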